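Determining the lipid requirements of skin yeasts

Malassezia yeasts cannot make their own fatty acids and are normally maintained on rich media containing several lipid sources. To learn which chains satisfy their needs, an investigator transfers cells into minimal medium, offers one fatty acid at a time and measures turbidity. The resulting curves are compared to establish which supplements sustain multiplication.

The outcome depends above all on the dispersing detergent. Brij-58, customary for Saccharomyces cerevisiae fatty acid synthase mutants, gives false negatives: lipid-starved M. furfur and M. pachydermatis fail to multiply even with 1 mM oleic or palmitic acid. Slight growth under older protocols may reflect residual lipid. Both acids are used efficiently in 1% Tergitol NP-40 (distinct from Nonidet P-40), which sustains no growth itself. Tweens supply mixed fatty acids and cannot reveal preferences.

Colonies are suspended in water and starved at about 5 million cells per ml in detergent-free, lipid-free minimal medium, shaking for three days at 33°C. Stocks containing 5–10 mM acid in 10% Tergitol are warmed, filtered and, for saturated acids, rewarmed before use. Cells and stock are each diluted tenfold into minimal medium, giving 150 µl cultures. These are shaken at 33°C, and OD600 is measured hourly for 72 hours against matching cell-free blanks. Microscopy distinguishes cells from aggregates, and Tergitol-only cultures should remain clear.

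Because this behaviour is established for only one strain per species, unfamiliar strains require a preliminary comparison of carriers with and without palmitic acid.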